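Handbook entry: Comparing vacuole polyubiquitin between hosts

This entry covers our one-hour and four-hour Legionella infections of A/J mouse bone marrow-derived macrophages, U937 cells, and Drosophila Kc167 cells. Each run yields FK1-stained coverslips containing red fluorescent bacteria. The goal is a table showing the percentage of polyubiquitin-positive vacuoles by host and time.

1. Examine intact cells first, including wild-type and dotA infections for every host. Ring counts alone cannot distinguish absent signal from hidden signal.
2. Inspect the cytosol using the same unsaturated settings throughout. FK1 stains it, and secondary-only controls miss this. Check for yourself, because reports of U937 masking conflict and Kc167 masking remains unproven.
3. Stay with intact cells when the controls separate clearly. Mouse macrophages and U937 normally qualify, with approximately 55–80% of wild-type vacuoles positive.
4. If bright cytosol obscures wild-type rings, gently break every cell type in cold, isotonic, detergent-free buffer. Include protease inhibitors and N-ethylmaleimide to preserve the ubiquitin coat.
5. Pellet nuclei at low speed, spin the postnuclear supernatant onto coated coverslips, fix, and stain. This separates vacuoles from the background.
6. Score at least 100 vacuoles per replicate against a dotA threshold. Select them by a membrane marker to exclude bare bacteria.
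7. After isolation, confirm that low-background cells score as before and dotA stays negative, since handling can alter signal. A gap between hosts that disappears suggests masking.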